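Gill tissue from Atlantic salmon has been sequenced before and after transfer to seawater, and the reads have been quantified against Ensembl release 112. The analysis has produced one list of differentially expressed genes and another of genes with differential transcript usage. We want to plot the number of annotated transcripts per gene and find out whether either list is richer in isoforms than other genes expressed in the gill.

Begin with how a count gets into the annotation. A pipeline builds T transcript models for a gene. If it retains at most C, the file records Y = min(T, C). Any value below C passes through unchanged, whereas Y = C tells us only that T ≥ C.

Let p be the fraction of a set at C, and let e be the average number of models omitted from those genes. The other genes lose nothing, so

mean(T) − mean(Y) = p × e.

If p were 0.2 and e were 3, the ordinary mean would be 0.6 too low. Isoform-rich sets lose most, which usually narrows differences. Because the file supplies p but not e, we cannot add the loss back. The procedure follows from this.

1. Find C by tabulating distinct transcripts per gene in the whole, unfiltered annotation. Look for an abrupt end, especially with a pile-up. This salmon release stops at ten. A technical cause is suspected but unconfirmed, so see whether long reads or an independent annotation, if available, give those genes more.
2. Since Y = C is a lower bound, finish the histogram with a bin labelled "10 or more".
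3. Report p for each set.
4. Since Y = T only holds reliably below C, remove ten-transcript genes from both lists and the background before averaging. These means describe only the remaining genes. They are lower still, and have not been shown to be less biased.
5. Draw each background from genes that passed the same filters as its list. Usage testing requires two isoforms, which by itself raises counts.
6. Run a permutation Wilcoxon test, shuffling labels within expression strata, first without the ceiling genes and then with them tied at the top. If the conclusions disagree, report that the answer rests on uncertain counts.

Ceiling genes stay in the expression analyses, and a smoothly thinning tail would call for no exclusion. Even T counts only models, so it does not establish what the gill really produces.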